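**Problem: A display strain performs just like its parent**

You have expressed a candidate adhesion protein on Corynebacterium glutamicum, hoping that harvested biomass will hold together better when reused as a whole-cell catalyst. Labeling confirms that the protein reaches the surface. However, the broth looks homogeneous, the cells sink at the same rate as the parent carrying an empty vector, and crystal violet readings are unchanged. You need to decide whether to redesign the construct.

**Possible cause:** The protein may act only between tightly packed cells. Faster sinking requires clumps to form from chance encounters, while crystal violet detects material attached to a surface. Neither tells you how readily harvested biomass comes apart.

**Action:** Measure release from an intact pellet before redesigning.

1. Grow both strains to late exponential phase and dilute to OD600 0.5 in growth medium.
2. Put 5 mL of each into matching 15 mL tubes. Spin at about 3,200 × g for five minutes at 4 °C.
3. **Do not pour off the liquid, flick or vortex.** This matters most, because breaking up the pellet throws away what you came to measure.
4. Place the tubes on a roller at 33 rpm at room temperature.
5. At 0, 30, 45, 60, 90 and 120 minutes, take three 100 µL samples from the top and average their OD600.
6. After the last reading, resuspend completely and compare total OD. Poorer growth or lysis can imitate slow release.
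7. Complete at least three independent experiments, with four-hour settling tubes alongside.
8. For each curve, multiply every time interval by the mean of its two OD readings and add the products. Compare these areas by one-way ANOVA with Tukey's test, counting each experiment once.

**Interpretation:** A smaller area means the pellet resists dispersal. This suggests stronger cell associations, although altered packing or sticking to the tube could contribute. It does not establish direct binding or bond strength. With display confirmed, call the result negative only if the confidence interval for the difference falls inside a margin you set in advance.

**If the control disperses immediately or hardly at all:** Adjust the spin and sampling times until its release spans several readings. The method has little validation across species, so these settings are only a starting point.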